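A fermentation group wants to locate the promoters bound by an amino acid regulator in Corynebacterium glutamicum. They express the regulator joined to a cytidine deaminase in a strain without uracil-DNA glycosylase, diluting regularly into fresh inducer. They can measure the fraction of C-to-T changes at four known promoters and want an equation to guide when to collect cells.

Editing at rate k raises the edited fraction f by k(1 − f) per hour, which alone gives 1 − exp(−kt). But carriers also compete. With growth rate μ and fractional growth deficit s,

df/dt = (1 − f)(k − sμf).

As costly edits accumulate anywhere in carriers' genomes, s can rise. Once sμf exceeds k, editing falls despite continued induction. Selection is the probable, unproven explanation for such declines.

Since s is unknown, measure all four promoters at 12, 24, 36 and 48 hours, freeze pellets, and sequence those from the maximum. The roughly 24-hour optimum in Pseudomonas may not transfer.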